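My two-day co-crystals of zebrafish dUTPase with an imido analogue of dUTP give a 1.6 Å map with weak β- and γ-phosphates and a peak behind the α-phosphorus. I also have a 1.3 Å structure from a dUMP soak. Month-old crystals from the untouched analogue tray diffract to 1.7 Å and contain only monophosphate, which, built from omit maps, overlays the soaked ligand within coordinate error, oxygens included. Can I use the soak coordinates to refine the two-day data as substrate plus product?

The usual reference is a product soak, and its weakness is that added product can bind in a relaxed pose, while product formed in the crystal may keep its new oxygen on the attack axis. When those poses differ, the soak leaves a peak unexplained and invites a false intermediate.

Your month-old crystals show that they do not differ here. They finished reacting in place, and their independently built phosphate matches the soak. Go ahead with the 1.3 Å coordinates.

Superpose them on the two-day structure using the active-site protein atoms. Refine analogue at occupancy q and dUMP at 1 − q, with tetrahedral restraints on both. Take the starting q from the β- and γ-phosphates, since your old crystals show that these leave no density after cleavage. Then inspect the difference map to see whether the peak has cleared.

As supporting checks, the leaving-group B-factors should fall toward those of their neighbours once the occupancy is lowered, and the attacking water should be only partly occupied.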